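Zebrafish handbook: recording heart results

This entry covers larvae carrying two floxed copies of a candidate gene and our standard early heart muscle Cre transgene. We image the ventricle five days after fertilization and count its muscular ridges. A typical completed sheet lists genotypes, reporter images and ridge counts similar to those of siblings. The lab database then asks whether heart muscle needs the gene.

Enter "no defect detected in this genotype at five days; requirement not excluded" until you have demonstrated near-complete loss.

1. Assay the floxed exon in heart muscle cells sorted while ridges form, because neither early Cre activity nor reporter color proves that your gene is gone.
2. Repeat with an independent heart muscle driver and Cre-only controls, because even a later driver may delete better and expose a defect.
3. Compare deletion in both lines, because experience elsewhere is mixed and the problem may not affect your allele.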